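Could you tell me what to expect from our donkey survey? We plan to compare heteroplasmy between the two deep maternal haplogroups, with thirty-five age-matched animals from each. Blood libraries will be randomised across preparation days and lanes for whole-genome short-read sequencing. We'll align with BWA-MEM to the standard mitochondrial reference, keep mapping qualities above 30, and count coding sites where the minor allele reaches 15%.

Most people would ask about batch effects, but your randomisation keeps those from tracking haplogroup. I'd look instead at your use of one yardstick for groups that sit at different distances from it. If a readout responds to a background difference between groups, that difference gets reported as the thing you meant to measure. People who gauge a new protein's compaction inside the ribosome by how little label it accepts meet this too. Each construct has its own labelling ceiling, possibly from shielding, so an extended chain can pass for a compact one.

Your background difference is kinship with the reference, which can belong to only one haplogroup. Expect the other to show more mixed sites, perhaps many more, and to look biologically distinctive when it may not be. The explanation is unproven, but losing true reads in divergent stretches may give nuclear copies of mitochondrial DNA a larger share.

A reference from the other deep lineage inflates apparent heteroplasmy despite high depth, strict mapping quality and your 15% cutoff. Use your planned alignment just to assign lineages from a coding-region tree, and drop nobody yet. For each lineage, choose a complete sequence near its root, free of gaps and nonsense variants and with few private mutations. Map all seventy animals to each with identical settings, and measure the bias with a rank test between references within each lineage. Then compare the haplogroups on their matched alignments, reporting results both before and after excluding outliers.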